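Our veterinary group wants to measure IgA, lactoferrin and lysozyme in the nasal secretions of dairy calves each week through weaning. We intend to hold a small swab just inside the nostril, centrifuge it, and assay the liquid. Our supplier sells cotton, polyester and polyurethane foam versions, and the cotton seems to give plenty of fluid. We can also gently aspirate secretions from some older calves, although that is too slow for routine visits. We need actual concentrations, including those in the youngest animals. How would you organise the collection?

Most people would buy the swab that yields the most liquid and use it for every assay. However, a swab can release plenty of fluid while retaining a particular protein, and the best material for IgA may be poor for lysozyme. Consistent use might preserve rankings if the loss is proportional, but concentrations would still be too low, and weak samples could become undetectable.

Selective loss occurs with fish mucus, but that cannot tell us which swab suits calves. Use your aspirated secretions to find out for each protein.

1. Aspirate samples from about twenty calves, aiming to include both low and high concentrations.
2. Mix each sample and divide it into four 300 µL aliquots. If volume is short, reduce all aliquots equally and scale down the absorbent to match.
3. Put three aliquots into 0.45 µm centrifugal filters containing comparable amounts of cotton, polyester or foam. Put the fourth into an identical filter without absorbent. This control reveals losses even if every swab shares them.
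4. Spin at 13,000 × g for ten minutes at 4°C, checking that these conditions suit your filters and pass the secretions through.
5. Assay all three proteins against standard curves, keeping each calf's aliquots on one plate.
6. For every material and protein, calculate percentage recovery as 100 × absorbent concentration / control concentration.
7. Choose materials with high, consistent recovery across the range. Look at the size and spread of the losses, because a nonsignificant difference does not establish full recovery. Accept a single swab only if it passes for all three proteins.

Then confirm that the chosen swabs collect enough fluid without irritating the nose. If you need several types, fix the site and order for each. Keep them in separate tubes on ice, spin within two hours, and freeze the filtrates at −80°C, labelled by analyte and never pooled. Repeat the comparison if you change brands or add a protein.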